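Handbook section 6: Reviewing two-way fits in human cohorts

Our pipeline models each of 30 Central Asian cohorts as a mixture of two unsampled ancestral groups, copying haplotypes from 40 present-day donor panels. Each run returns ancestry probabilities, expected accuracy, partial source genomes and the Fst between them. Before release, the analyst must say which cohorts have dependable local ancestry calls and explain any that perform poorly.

1. Avoid grading cohorts by source Fst. It can be almost unrelated to expected accuracy, because the model sees sources only through donors.
2. Estimate Fst (F) from sources a and b to every panel p, to capture those relationships.
3. Compute Rst, the panel average of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]). Equidistant panels contribute zero.
4. Rank fits sharing comparable panels, since Rst is a rough guide without a cutoff.
5. Suspect inadequate donors when Rst and accuracy are low despite substantial Fst. Verify confident low-Rst fits too, because poor panels encourage overconfidence.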